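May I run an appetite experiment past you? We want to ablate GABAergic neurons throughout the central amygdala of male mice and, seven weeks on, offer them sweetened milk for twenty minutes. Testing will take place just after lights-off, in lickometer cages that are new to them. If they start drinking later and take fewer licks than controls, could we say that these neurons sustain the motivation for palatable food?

Your measure is something an animal fails to do, long after it has lost a set of inhibitory cells. Such a loss can affect much more than the function under study, because the circuits those cells held in check may begin producing seizures. Any task that needs an alert, moving animal then suffers.

In your case the circuit is probably the posterior basolateral amygdala. A mouse that seizes on entering the cage, and stays subdued afterwards, would reach the spout late and lick little. The lickometer would record precisely your predicted result, even if its appetite were intact. I can't say how much of the session this would consume.

You couldn't claim reduced motivation from those numbers alone. Chronic ablation of these neurons can make mice epileptic within one to two months, and entering a new environment appears to provoke seizures. Healthy weights and normal activity at home don't rule that out.

Record synchronized video and EEG in both groups for several home-cage days, and keep recording through the transfer and all twenty minutes. Frontal and parietal screws, a cerebellar reference and 1 kHz sampling will do. Line up the initial delay and each gap in licking with the trace, looking for spikes or large discharges followed by flattening. Report seizure incidence and lick rates with and without the affected periods. Since chronic epilepsy could explain a residual deficit, test the motivation claim with acute reversible inhibition, again recording EEG.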